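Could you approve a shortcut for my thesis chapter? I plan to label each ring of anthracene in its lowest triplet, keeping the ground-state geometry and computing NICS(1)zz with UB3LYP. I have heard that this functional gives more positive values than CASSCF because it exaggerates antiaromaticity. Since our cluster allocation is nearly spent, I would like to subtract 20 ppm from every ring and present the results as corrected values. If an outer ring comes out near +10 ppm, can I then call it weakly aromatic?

Each of these numbers comes from a calculated magnetic shielding at a point 1 Å above a ring, so it depends on how the method describes the triplet's electrons. For vertical triplet anthracene and naphthalene, UB3LYP does come out about 10–30 ppm more positive than full π-space CASSCF, even with ⟨S²⟩ close to 2.

Your shortcut assumes that the error belongs to UB3LYP. It might, but CASSCF omits dynamic correlation and might instead understate the antiaromaticity. The gap cannot tell you which is closer to the truth. It also varies from ring to ring and is smaller in anthracene than in naphthalene, so a fixed subtraction would not even reliably reproduce CASSCF.

Spend your remaining allocation as follows.

1. Keep the UB3LYP values as calculated, and run UHF with the same geometry and basis. Use gauge-including atomic orbitals (GIAO) for both. This is the most useful addition you can make.
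2. Report both NICS(1)zz values for each ring. Do not offer them as error bounds, because CASSCF does not always fall between them.
3. Keep a label when both clearly give the same sign. If the signs differ or either value is near zero, call it method-dependent. Expect the central ring to stay antiaromatic, while the outer rings go from weakly antiaromatic with UB3LYP to weakly aromatic with UHF.
4. Check isotropic NICS(1) for the outer rings. With UB3LYP it reads nonaromatic, though a second index from the same calculation cannot validate the method.
5. If time remains, add triplet-optimized CASSCF(14,14)-GIAO, which is feasible in Dalton with 6-311G(d). Match geometry and basis across all three methods, and use only the orbital contribution to the shielding. Present it as a third opinion, and expect nonaromatic outer rings.

Drop the subtraction, and write that the central ring is antiaromatic and the outer-ring label is method-dependent.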